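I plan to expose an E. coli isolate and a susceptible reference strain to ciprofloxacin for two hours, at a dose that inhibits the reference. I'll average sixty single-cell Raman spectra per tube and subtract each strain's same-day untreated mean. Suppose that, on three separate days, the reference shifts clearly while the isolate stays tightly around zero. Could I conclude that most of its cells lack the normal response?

A flat average of many individuals can be ambiguous, because large changes may sum to nothing. For that to conceal a responding majority, though, some members have to move against the others. This happens with gentamicin or amoxicillin near the minimum inhibitory concentration. Susceptible cells shift both ways along one signature, so those tests call for control subtraction, nonlinear classification of each cell and a vote.

Your drug is ciprofloxacin, which on the available evidence shifts E. coli in only one direction. There is no opposing group to cancel the responders. Unchanged cells would reduce the mean, but if most cells responded normally, much of the reference's shift would remain.

So yes, that result would support your conclusion at this dose and time. Average as planned, and report both difference spectra with their uncertainty.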